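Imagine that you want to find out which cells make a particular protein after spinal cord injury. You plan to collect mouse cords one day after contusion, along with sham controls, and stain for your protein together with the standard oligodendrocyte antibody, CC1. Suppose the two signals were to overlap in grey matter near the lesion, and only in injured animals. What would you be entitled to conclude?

You couldn't yet name the cell, because injury changes what the stain labels. A day after contusion, nearby grey matter neurons become CC1-positive. Your protein may be neuronal, and your shams will look perfectly normal. We know this for moderate thoracic injury in female mice, half a millimetre to a millimetre rostral to the epicenter, so check at your own time and distance.

Pair CC1 with a non-mouse NeuN antibody on injured and sham tissue. Look at shape too, since a large cell with a pale nucleus may have lost its NeuN. On the next section, withhold CC1 and change nothing else. Negative neurons, crisp small glia and a blank control together clear you to use CC1 normally.

If neurons stain, try requiring SOX10 as well, again with a non-mouse antibody. The prediction is that neurons drop out. Precursors have SOX10 too, so a control that still glows limits you to saying "oligodendrocyte lineage".

Without a passed check or independent confirmation, write "unresolved, possibly neuronal", and make your oligodendrocyte claims in white matter, backed by an injured no-primary control.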